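Dear student,

Comparing disease genes with random genes is meant to reveal whether disease goes with a special position in the cell's interaction network. It usually exaggerates, because disease genes come disproportionately from functions whose members occupy odd positions regardless of disease.

Likewise, infrared indices are meant to report leaf water, yet can rate a wheat leaf's underside wetter than its top, probably because tissue structure affects the signal. Each score picks up something besides its target, which brings me to your proposal.

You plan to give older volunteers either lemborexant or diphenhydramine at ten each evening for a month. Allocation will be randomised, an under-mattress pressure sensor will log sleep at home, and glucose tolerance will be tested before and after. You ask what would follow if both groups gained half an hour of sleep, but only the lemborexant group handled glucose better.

Your sensor also responds to more than its target, and will flatter whichever group has more of the extra ingredient. Lying calmly awake could do for diphenhydramine, a sedating antihistamine, what function does for disease genes or structure may do for the underside. Part of that half hour might be wakefulness, and you would dismiss sleep too soon.

I can only suspect this of your device. However, piezoelectric scoring in mice can overstate sleep unequally across drugs, particularly with doxepin, another sedating antihistamine, and probably for this reason. Equal sensor gains would not establish equal duration.

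Please record EEG/EMG beside the sensor in a subset, on placebo and each drug, at your doses and bedtime. Accept the match only if the confidence intervals for total and NREM sleep exclude differences that matter against thirty minutes. Until then, write that outcomes differed despite similar sensor estimates, and that duration remains a possible cause.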